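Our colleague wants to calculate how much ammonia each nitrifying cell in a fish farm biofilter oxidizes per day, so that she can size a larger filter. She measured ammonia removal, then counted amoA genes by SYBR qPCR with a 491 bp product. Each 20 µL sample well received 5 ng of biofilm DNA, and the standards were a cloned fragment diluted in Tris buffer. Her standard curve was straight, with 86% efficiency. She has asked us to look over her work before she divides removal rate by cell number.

She should hold off on the division, because the gene counts may be several times too high, which would make each cell look several times too slow. Her standard wells hold almost no DNA. With long amplicons, such wells can amplify less efficiently than DNA-rich ones. The standards then cross the threshold late, and samples are credited with extra copies. A straight standard curve cannot show whether the samples amplified the same way.

The main repair is to put non-target DNA in every well and compare the efficiencies of individual curves.

1. Choose a carrier without primer binding sites, such as pUC19 checked against her primers. Linearize the standard plasmid too.
2. Add carrier to the master mix shared by standards, samples and blanks. For 20 µL, use 10 µL of 2x mix, her optimized primers, 1 µL of 1 ng/µL carrier, template and water. This gives 0.05 ng/µL.
3. Pilot 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards and typical extracts. Higher doses can distort apparent efficiencies.
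4. Export fluorescence without baseline subtraction, normalized to ROX if used. In LinRegPCR, estimate each baseline and fit log10 fluorescence against cycle over four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1).
5. Rerun at the lowest dose that makes standards and samples agree, within 70–110%.
6. Recalculate copies at thresholds spanning a tenfold range. Drift suggests a remaining mismatch.
7. Confirm that blanks stay negative and melt peaks are unchanged. Test inhibition separately and, if possible, quantify known genomic DNA at high and low concentrations.

The evidence for carrier comes from one laboratory, and not every master mix responds, so her pilot matters. Once the efficiencies agree, she can convert the new counts to cells and calculate the rate.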